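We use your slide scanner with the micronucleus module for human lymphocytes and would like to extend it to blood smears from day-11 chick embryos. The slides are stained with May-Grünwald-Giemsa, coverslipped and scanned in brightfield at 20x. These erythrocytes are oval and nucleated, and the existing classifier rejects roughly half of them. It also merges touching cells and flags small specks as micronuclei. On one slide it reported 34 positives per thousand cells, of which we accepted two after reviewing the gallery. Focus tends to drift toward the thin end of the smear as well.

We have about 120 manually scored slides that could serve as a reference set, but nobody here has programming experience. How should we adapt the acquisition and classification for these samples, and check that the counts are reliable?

I'd fix the acquisition first, then build a separate chick classifier, because lymphocyte size and roundness limits will reject oval cells. Scan at 40x if available, since small micronuclei are hard to distinguish from specks at 20x. Restrict scanning to the monolayer and add focus points toward the thin end, stopping before cells become sparse. Freshly filtered stain will also reduce specks.

In a copy of the classifier, relax the shape limits, reduce the nuclear size range and exclude touching cells that won't separate. Require micronuclei to lie within the cytoplasm, match the nucleus in colour and focus, and measure under about a third of its diameter. These are usually menu settings, but if yours are locked, ask our applications team about retraining.

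Tune on about 40 slides and reserve 80 for validation, with negative and positive samples in both sets. Set acceptance limits beforehand, such as 90% detection of manually confirmed micronucleated cells, then compare counts per slide and the resulting study calls. Inspect rejected and unflagged cells too, particularly to check that rounder, immature erythrocytes aren't being lost.

Keep reviewing the gallery, because even one false positive per thousand can double the background. If detection remains poor, try DAPI or acridine orange on unstained smears, provided your scanner supports fluorescence.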